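Thin membrane tubes, drawn out along microtubules, can empty a cell's Golgi apparatus even when its protein-sorting machinery is disabled. Someone timing the departure of fluorescent cargo sees only a partial delay, or none, and underrates that machinery.

Malaria parasites have their own workaround. When fosmidomycin stops them making certain essential lipids, they collect a substitute from plasma in the medium, and the drug looks weaker. Neither departure nor survival tells the observer which route was taken.

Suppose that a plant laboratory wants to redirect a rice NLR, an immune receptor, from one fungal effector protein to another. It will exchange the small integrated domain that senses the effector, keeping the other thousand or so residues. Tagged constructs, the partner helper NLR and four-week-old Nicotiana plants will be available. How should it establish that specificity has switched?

The tempting test is co-immunoprecipitation: fish out the receptor and see what comes along. Yet this too reports only an endpoint. Exchanging the domain closes one route, as disabling sorting or synthesis does, while those thousand residues may provide another, as tubes or plasma do.

In some rice receptors, they do. The old effector can still come along, although it shows no binding to the purified new domain and provokes no response. Where it attaches is unresolved, but its band makes success look like failure.

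The laboratory should build a third receptor at the start, with the domain simply left out, and test all three against both effectors. A band that persists without the domain reveals association elsewhere. Calorimetry can establish what the purified replacement binds. The switch itself should be judged by immune activation: with the helper present, leaf patches should die in response to the new effector, and stay healthy with the old effector or none.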